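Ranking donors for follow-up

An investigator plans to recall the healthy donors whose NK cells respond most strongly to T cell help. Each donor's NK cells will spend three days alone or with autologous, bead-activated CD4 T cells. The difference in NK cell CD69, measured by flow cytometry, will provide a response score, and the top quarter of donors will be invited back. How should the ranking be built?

Each score must compare whole NK populations. Co-culture leaves about 5–40% of NK cells CD3-positive and many CD4-dim, so excluding those markers removes real NK cells from one side of the subtraction. How far this shifts scores, or which way, has not been established.

Stain purity-checked NK cells with CFSE before combining the cultures. In both conditions, measure CD69 on live, dye-positive singlets, including CD3-positive and CD4-dim events. Omit those matching T cells in CD4 brightness. Subtract each donor's NK-only value from the co-culture value, and rank the differences.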